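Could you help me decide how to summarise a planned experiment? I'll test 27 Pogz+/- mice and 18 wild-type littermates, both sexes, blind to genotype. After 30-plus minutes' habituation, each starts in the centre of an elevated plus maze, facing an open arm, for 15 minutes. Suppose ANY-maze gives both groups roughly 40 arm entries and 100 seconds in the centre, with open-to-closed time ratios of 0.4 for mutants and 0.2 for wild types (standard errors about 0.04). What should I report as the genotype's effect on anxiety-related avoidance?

Report that Pogz+/- mice show reduced open-arm avoidance, consistent with lower anxiety-related behaviour. Their open-to-closed time ratio is twice that of wild types, a difference of 0.2 (95% confidence interval roughly 0.09 to 0.31).

With about 800 seconds spent in the arms, that corresponds to roughly 230 seconds in the open for mutants and 130 for wild types. A general change in activity could distort open-arm time, but both groups make about 40 entries and spend equally long in the centre, so that is an unlikely explanation here. The mice explore about equally and differ in where they spend their time. Give the entry counts and centre times alongside the ratios.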